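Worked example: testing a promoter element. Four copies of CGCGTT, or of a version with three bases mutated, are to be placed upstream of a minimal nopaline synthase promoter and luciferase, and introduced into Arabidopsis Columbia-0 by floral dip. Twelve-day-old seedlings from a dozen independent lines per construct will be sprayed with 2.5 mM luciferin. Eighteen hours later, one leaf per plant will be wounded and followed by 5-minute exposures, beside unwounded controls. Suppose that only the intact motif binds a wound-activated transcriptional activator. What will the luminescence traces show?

I start with the substrate. Spraying eighteen hours ahead lets luciferin spread through the seedlings and depletes previously accumulated active luciferase, so a later rise should mainly reflect new enzyme. Could wounding brighten a leaf just by improving access to luciferin or oxygen? That would need substantial existing luciferase, whereas a minimal promoter should supply little. Any such effect would also appear in the mutant lines, so I doubt it could mimic a motif-specific response.

I also wonder about insertion sites, since a neighbouring enhancer could make an individual line bright or wound-responsive. It would have to favour one construct across a dozen independent lines to mislead me, which is unlikely. I expect varied amplitudes and perhaps a few silent lines.

I therefore expect most intact CGCGTT lines to show a clear rise in the wounded leaf, strongest around the injury. As a rough estimate, it should appear within tens of minutes, peak at one to two hours and decline over several more as activation subsides. Five-minute exposures will resolve that comfortably. Mutant lines, wounded or not, and unwounded intact-motif plants should stay near their baselines. That pattern would show that the repeated motif is sufficient to confer wound responsiveness on this minimal promoter.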